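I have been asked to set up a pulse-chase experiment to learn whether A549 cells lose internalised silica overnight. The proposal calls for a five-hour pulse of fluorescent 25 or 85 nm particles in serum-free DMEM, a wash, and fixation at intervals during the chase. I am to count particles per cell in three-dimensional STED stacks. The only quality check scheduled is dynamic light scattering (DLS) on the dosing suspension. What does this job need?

Every chase point will be compared with the count at the end of the pulse, so that first sample has to be countable. As proposed, it won't be. Both sizes cover A549 cells in micrometre-sized clumps after serum-free exposure, even when DLS looks fine. The clumps saturate the STED detector. If I turn down the excitation, I lose single particles, and watershed segmentation cannot divide merged signals that have no dips between them.

The change that matters most is putting 10% fetal bovine serum in the pulse medium. That gives discrete spots, probably because adsorbed proteins stabilise the particles and make them less sticky towards cells.

I also need a modest dose, since concentrated particles clump even in serum. I'll begin with a fresh dispersion at about 9 × 10¹⁰ particles/mL for five hours, which is roughly 1.2 µg/mL at 25 nm and 50 µg/mL at 85 nm. Those conditions are usable, though others might suit me better. I can't use that dose as an excuse to omit serum, as both sizes would still clump.

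Before booking STED time, I'll expose cells with and without serum at the planned dose and duration, then image both at the same low-power confocal settings. I want separate, unsaturated spots on the cells themselves. If the serum sample has clumps too, I'll try fewer particles and look again to see whether that helps. The chase changes the timing, so I'll inspect the later samples as well, and I'll repeat the check for any new cell line, particle, coating or microscope.

A spot can contain several small particles, so my axis will read "objects per cell after exposure in DMEM with 10% serum". Those numbers won't describe serum-free uptake. If that condition were essential, I would describe the clumped samples qualitatively by confocal imaging. Our question about overnight loss doesn't require it, so I'm adding serum to the pulse and scheduling the confocal pilot first.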